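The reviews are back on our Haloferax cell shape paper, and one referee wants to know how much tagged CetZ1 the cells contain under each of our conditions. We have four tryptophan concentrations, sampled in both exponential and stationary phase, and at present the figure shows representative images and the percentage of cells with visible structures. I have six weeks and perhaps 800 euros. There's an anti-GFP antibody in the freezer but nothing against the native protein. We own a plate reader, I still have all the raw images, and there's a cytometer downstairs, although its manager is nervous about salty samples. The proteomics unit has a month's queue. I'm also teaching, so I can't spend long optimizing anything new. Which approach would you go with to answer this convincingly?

I'd run a quantitative Western with your anti-GFP antibody. The referee is asking about the tagged protein, so that antibody is sufficient, and a blot also shows whether the signal is intact fusion or free GFP.

Grow three biological replicates of all eight conditions, plus an untagged control. Pellet equal OD units and remove all the medium, since salt distorts lanes. Lyse in SDS buffer, shear the DNA, and load equal protein by BCA assay, starting around 10 micrograms. Run one replicate per gel with a shared reference sample, and normalize to a total protein stain, because housekeeping proteins can change with growth phase.

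Use week one to test the antibody and find its linear range with a twofold dilution series of your brightest sample. The replicates should take another two weeks, and consumables should fit your budget. Report relative levels with individual replicates beside your percentages. The two may not track each other, because the promoter leaks in stationary phase and a little polymerizing protein can probably make a visible spot. Uninduced cells may therefore show structures as often as induced ones, but much dimmer.

If your raw images are unsaturated and share acquisition settings, check this for CetZ1 by measuring the number, size and intensity of spots. Also add background-subtracted mean fluorescence per cell, which shows whether brighter cells are the ones with structures.

Should the antibody fail, buy another, or pair the image analysis with plate reader fluorescence per OD, using cells washed in salt water and subtracting the untagged control. I'd skip cytometry and proteomics, given the setup time and queue.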